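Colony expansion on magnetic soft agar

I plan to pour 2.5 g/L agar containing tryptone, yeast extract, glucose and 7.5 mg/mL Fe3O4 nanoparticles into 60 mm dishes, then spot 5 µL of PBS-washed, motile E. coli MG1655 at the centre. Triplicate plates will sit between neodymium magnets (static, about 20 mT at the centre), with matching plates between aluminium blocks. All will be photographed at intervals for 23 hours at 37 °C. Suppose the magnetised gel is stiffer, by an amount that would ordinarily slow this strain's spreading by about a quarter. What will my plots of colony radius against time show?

The magnets expose the bacteria as well as the gel, so a direct effect on growth or swimming could be mistaken for an effect of stiffness. At a static 20 mT, however, there is little for the field to act on. MG1655 has no magnetosomes, the magnetic energy of its molecules is far below thermal energy, and its flagellar motors run on proton flow. A direct effect is very unlikely to rival a 25% slowing.

Both plots should start at the radius of the spot, show a short lag while the washed cells resume growth and build nutrient gradients, and then rise roughly linearly. The magnet plates will have about three quarters of the control slope. For example, if controls advance at 4 mm per hour, magnetised colonies will advance at about 3 mm per hour, and the gap will widen steadily.

Each curve will flatten if its front reaches the wall, at a radius just under 30 mm, with controls arriving first. Compare slopes over the linear stretch, since both sets may have filled their dishes by 23 hours.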